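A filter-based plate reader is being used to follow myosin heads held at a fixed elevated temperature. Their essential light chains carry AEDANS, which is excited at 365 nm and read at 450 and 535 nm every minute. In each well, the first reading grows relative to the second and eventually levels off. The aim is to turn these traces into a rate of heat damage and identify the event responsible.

Each reading sums light from all labelled chains in the well, whether attached or released. Let B and F be the blank-corrected signals for equal amounts of fully bound and fully free chain. If a fraction f is free and no other state contributes, each channel reads I = (1 − f)B + fF. The ratio is therefore

L = [(1 − f)B450 + fF450]/[(1 − f)B535 + fF535].

This rises with f whenever F450/F535 exceeds B450/B535. AEDANS can meet that condition, because the free light chain provides its own environment for the dye. Calling the rise burial could thus mislabel release during regulatory-domain melting as aggregation.

Measure F in wells containing only labelled chain, and B in intact heads, allowing for temperature effects on both. Check that the free chain's ratio stays steady during incubation. Rearranging gives

f = (L × B535 − B450)/[(F450 − B450) − L(F535 − B535)].

Fit f against time for an apparent release rate, and confirm that light chain stays soluble when heated heavy chain is pelleted. If the reference ratios are equal, release alone cannot move L.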